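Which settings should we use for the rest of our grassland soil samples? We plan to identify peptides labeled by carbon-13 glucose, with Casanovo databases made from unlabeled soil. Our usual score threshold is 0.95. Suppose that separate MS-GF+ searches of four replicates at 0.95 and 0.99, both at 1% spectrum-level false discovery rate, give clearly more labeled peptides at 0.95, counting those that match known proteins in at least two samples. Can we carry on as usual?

Yes, stay at 0.95.

The reason people tighten this setting is that, in mock communities with carbon-13-labeled E. coli, looser databases contain equal-mass variants that win spectra away from reference peptides. Restricting the database to scores above 0.99 recovers more than it sacrifices there. That doesn't establish 0.99 as the best value for something as diverse as soil, where the choice should rest on a comparison in your own material.

Your question already includes that comparison. Each database gets its own search, so any spectra that would return to reference peptides at 0.99 have the chance to do so. You also count the right thing, namely labeled matches to known proteins that recur across samples. A lower total at 0.99 therefore means that the stricter cutoff loses more than it gains. You don't need to know why in order to choose.

Build the database at 0.95, search the remaining samples at the same false discovery rate, and record the comparison in your methods as the reason for the setting.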